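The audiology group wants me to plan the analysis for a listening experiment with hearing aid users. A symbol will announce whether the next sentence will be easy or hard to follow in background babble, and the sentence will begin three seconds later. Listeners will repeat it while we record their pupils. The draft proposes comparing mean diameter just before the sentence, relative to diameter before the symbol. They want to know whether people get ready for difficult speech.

My worry is how we would read a null. In adults doing a cued Stroop task with a steady two-second wait, this very measure shows no reward effect, although bigger performance bonuses make the pupil dilate faster around the target. Size immediately after onset reveals that effect as well once the baseline moves to just before the target, so the choice of time points could be what matters.

We have speech, difficulty cues and a longer wait. I don't know that slope will do better here, but computing both will let me see.

I'll average each listener's easy and hard trials separately, fit lines from 700 ms before sentence onset to 300 ms after, and compare gradients within listeners. The symbols must be equally bright, and the babble must be the same during the wait.

Easy and hard sentences may differ acoustically, so I'll also stop the fit at onset. If a difference needs the later samples, I can't call it preparation without matched sentences.

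I'll amend the draft to report slope and pre-sentence diameter together.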